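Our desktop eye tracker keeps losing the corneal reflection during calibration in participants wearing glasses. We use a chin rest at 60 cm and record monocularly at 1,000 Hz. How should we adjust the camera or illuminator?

Try lowering the camera and illuminator a few centimetres and angling them up more steeply. Usually, glare from the spectacle lens is competing with the corneal reflection, and changing the angle moves it clear.

Watch the live eye image while the participant looks at each corner of the screen, and adjust according to what you see:

- If a bright patch still approaches the pupil, move the illuminator sideways, if it's adjustable. Raising the arms of the glasses slightly above the ears to tilt the lenses often works even faster.
- If the frame hides the eye or blocks the light, slide the glasses up the nose or bring the camera back up a little.
- If the reflection is faint or flickering, clean the lenses, refocus until it is as small and sharp as possible, and reset the pupil and corneal thresholds.
- If only the corners fail, shrink the calibration area to about 70 to 80% of the screen, provided it still covers your stimuli.

Try the other eye too, since glare is often asymmetric. Recalibrate and validate after any adjustment, aiming for a mean error of about 0.5° or less.

Varifocals and lenses that block infrared may never track well, so ask people when booking to bring contact lenses or single-vision glasses if they have them.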